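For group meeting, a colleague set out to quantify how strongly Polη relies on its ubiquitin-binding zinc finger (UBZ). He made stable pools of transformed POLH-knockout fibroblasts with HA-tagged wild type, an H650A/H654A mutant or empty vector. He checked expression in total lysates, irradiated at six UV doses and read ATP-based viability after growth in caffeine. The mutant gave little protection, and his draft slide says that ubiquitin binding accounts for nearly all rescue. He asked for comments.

Comparing a substitution mutant with wild type and vector is customary, but it assumes that the substitutions do nothing except abolish binding. Polη with a mutated UBZ can be poorly represented on chromatin despite normal lysate levels, while a nuclear version missing the entire domain gives considerable protection. The slide may therefore exaggerate the requirement. I recommend the following work.

First, and above all, remove the domain outright. Express residues 1–511 and append a nuclear localization signal to the C terminus, as the natural signal is cut off. Pair this with full-length Polη mutated only in PIP2, the PCNA-binding box near residue 707 that is also cut off. That control should behave much like wild type.

Second, look for a contribution concealed by redundant PCNA contacts. Put alanines at the conserved hydrophobic positions of PIP1, near 443, and PIP3, near 483, in both new constructs. If the short protein now rescues less than the full-length triple mutant, that supports a role for the UBZ.

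Third, fractionate irradiated and unirradiated cells for every construct. Remove soluble protein with mild detergent, treat the pellet with micrococcal nuclease, and blot the released chromatin beside whole-cell, soluble and insoluble material. Counting foci will not do, as PIP2 mutants reach chromatin and rescue without them.

Fourth, repeat the survival curves in expression-matched pools. With the doses giving 37% survival, express each loss of rescue as (wild type − construct)/(wild type − vector).

Should his mutant prove both depleted from chromatin and less protective than the truncation, its excess defect cannot be assigned to ubiquitin binding, which both lack. He should then quote the difference between the truncation and the PIP2 control, probably a partial loss. Agreement between the designs, with normal chromatin levels, would strengthen his original reading.

Either way, the slide should note that truncation also eliminates RAD18-binding, REV1-binding and regulatory sites and might bypass normal control.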